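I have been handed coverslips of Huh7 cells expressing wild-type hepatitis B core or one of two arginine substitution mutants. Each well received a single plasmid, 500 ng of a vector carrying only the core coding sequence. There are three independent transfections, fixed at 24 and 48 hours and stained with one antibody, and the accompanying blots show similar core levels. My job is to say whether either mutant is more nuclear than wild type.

Most people would begin by coding the slides and counting cells, and I see no reason to do otherwise. I would hesitate if wild-type polymerase had been cotransfected to make up for changes in the overlapping gene. Polymerase supplied that way tends to retain core in the cytoplasm, which is why such experiments start with its plasmid below one-fifth of the core plasmid mass. These cells received only the core coding sequence, however. They have no polymerase source, so there is no ratio to adjust and nothing to titrate.

I will score about 500 core-positive cells per coded sample as mainly nuclear, mainly cytoplasmic or mixed, keeping the three transfections separate. Each mutant gets compared with wild type from the same time point, since normal core can be quite nuclear before it accumulates. Dose and antibody already match, and the blots take care of expression. If a mutant is consistently more nuclear, I will report that at face value and follow up with the usual fractionation.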